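Closely agreeing replicates can make an egg allergen result look trustworthy when it is badly low. Antibody assays can recover a smaller fraction from baked food at trace levels, and nobody knows why. A correction taken from a concentrated reference then misleads every replicate equally, as any calibration can outside its own range.

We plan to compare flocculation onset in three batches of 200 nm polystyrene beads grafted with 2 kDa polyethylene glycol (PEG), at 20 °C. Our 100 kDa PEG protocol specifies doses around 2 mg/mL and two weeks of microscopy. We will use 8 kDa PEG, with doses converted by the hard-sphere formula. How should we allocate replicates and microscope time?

Both decisions inherit expectations from another regime, which will make the new experiment look too much like the old. The long-chain protocol is our concentrated reference, although the resemblance is one of logic alone. The formula gives about 3 mg/mL, where all batches would stay dispersed and appear identical, however many replicates we ran.

Short PEG needs some 40–50 times the long-chain mass concentration on these beads, around 80–100 mg/mL, perhaps because it enters their coating. That figure is lightly supported, so locate onset first.

1. Make a 300 mg/mL stock.
2. Pilot each batch at 0, 40, 60, 80, 100, 125 and 150 mg/mL, going higher if necessary.
3. Score rapid sedimentation instead of booking two weeks of microscopy.
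4. Put the replicates at closely spaced doses around each batch's first positive tube.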